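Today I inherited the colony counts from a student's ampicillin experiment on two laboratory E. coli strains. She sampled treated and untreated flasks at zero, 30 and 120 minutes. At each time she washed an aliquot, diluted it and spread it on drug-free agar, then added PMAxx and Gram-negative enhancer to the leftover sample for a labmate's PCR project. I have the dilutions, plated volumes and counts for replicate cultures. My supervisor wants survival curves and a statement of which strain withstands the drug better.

The plated cells were removed before the dye and enhancer went in. That order settles my only concern about seeing those reagents on the same page as ampicillin.

The trouble arises when ampicillin-exposed cells are stained with PMAxx plus enhancer and lost amplification is read as death. Resistant cells can then look heat-killed, even though drug-free controls behave properly. My cells never met either reagent, and my measurement is their ability to form colonies. I have no dye conditions to optimize, so a standard survival analysis will do.

1. I'll choose plates with roughly 30 to 300 colonies, check that neighboring dilutions are consistent, and flag any estimates based on sparse plates.
2. I'll calculate CFU/mL as colonies/(plated volume in mL × dilution), writing a thousandfold dilution as 0.001. If washing changed the sample volume, I'll correct for that too.
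3. For each flask, I'll divide the count at each time by its own starting count and take log10. A value of −1 means that a tenth as many colony-forming units remain.
4. I'll enter samples with no colonies as below the detection limit, calculated from one colony at the least dilute plating. They will get a distinct symbol on the graph.
5. I'll check that both untreated strains held steady or grew, so that a decline in treated flasks can reasonably be attributed to ampicillin.
6. I'll plot the log changes against time, showing individual cultures and their mean. Duplicate plates from one flask will count as a single biological replicate.
7. I'll compare the strains at matching times, taking the variation between cultures into account.

If one strain consistently loses fewer colony-forming units, I'll report that it survives this exposure better. I'll state the concentration and duration, since these curves do not supply an MIC. The existing counts are sufficient for the figure.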